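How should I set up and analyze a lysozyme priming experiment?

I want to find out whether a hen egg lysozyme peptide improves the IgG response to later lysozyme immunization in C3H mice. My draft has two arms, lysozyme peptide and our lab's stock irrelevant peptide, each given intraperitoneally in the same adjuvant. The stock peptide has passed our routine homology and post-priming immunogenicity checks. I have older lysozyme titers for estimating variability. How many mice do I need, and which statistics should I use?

Add an arm primed with adjuvant alone, and run it at the same time as the others. An irrelevant peptide can pull the eventual protein titer down by something like threefold, which in a two-arm design looks exactly like successful priming. Your checks do not exclude this, because a peptide that is silent after priming may provoke a response once the protein course is complete.

1. Fill out the design with a buffer arm to measure the adjuvant's effect and, if affordable, a second irrelevant peptide. Immunize every arm identically with lysozyme.

2. Take the standard deviation s of your older log10 titers and choose a log difference d worth detecting. For 80% power, you need roughly 16s²/d² mice per arm. Assuming s = 0.4 and d = 0.5 gives 11 after rounding up. Allow more for multiple comparisons.

3. Label the mean log titers T for lysozyme peptide, C for stock peptide and A for adjuvant. Because T − C = (T − A) + (A − C), your original contrast mixes benefit with suppression. Estimate all three by ANOVA with Tukey intervals, and express each as 10^difference.

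4. Conclude that priming helps only if T exceeds both A and C. When T sits near A with C beneath them, report that the stock peptide suppressed the response. Wide intervals mean you cannot yet say.

5. At the last time point, assay antibodies and T cells against the stock peptide. Compare that arm's lysozyme-specific cytokines, such as IL-17, with the adjuvant arm's.

6. Run ELISAs on individual lysozyme peptides too, since reactivity to the priming peptide and overlapping ones can rise while total titer stays put. Leave mechanisms until you know which arm shifted.

Support for this effect is limited and its cause is unproven, so don't treat threefold as a correction. Once your stock peptide has matched adjuvant alone through this whole regimen, you can worry less.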